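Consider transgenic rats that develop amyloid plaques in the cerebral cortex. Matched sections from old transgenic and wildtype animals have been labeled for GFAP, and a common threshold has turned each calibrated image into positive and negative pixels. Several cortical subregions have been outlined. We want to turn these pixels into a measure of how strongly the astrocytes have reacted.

The natural first calculation is total coverage, T = 100P/A, where P is positive area and A is region area, each summed over a rat's sections.

But positive pixels have two sources. Astrocytes crowded around plaques merge into large objects with combined area C, while scattered astrocytes form small objects with combined area S. Thus P = C + S, and for equal region areas the genotype difference is:

ΔT = 100(ΔC + ΔS)/A.

Focal gliosis makes ΔC positive, while GFAP loss elsewhere makes ΔS negative. Whenever the loss exceeds the gain, T falls below wildtype despite the gliosis.

Because the sources differ in size, filtering the same mask by object area estimates C. Pilot a minimum of 1400 µm², a mouse-derived value, and fix it where most solitary cells drop out. Neither split objects nor fill holes. Clustered coverage is then 100C/A. The balance varies with location, so report both coverages per subregion.

Nothing forces ΔS to be negative, and published findings vary. Check your own overlays, including wildtypes, and repeat with nearby cutoffs.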